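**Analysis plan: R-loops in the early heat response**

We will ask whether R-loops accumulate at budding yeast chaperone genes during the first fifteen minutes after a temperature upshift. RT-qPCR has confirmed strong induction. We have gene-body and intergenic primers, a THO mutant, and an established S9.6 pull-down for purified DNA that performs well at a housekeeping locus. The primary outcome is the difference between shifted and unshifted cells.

We will trap hybrids in cells by crosslinking and precipitating tagged RNase H1 (R-ChIP). The S9.6 assay (DRIP) could be falsely negative despite its working control, probably because newly induced hybrids do not withstand unfixed extraction.

1. Maintain tet-off FLAG-RNase H1 and empty-vector strains in 5 µg/mL doxycycline, removing it 16 hours before harvest.
2. Grow both at 25 °C to OD600 0.5. Retain unshifted portions. Mix the remainder with an equal volume of 49 °C medium and hold at 37 °C for 15 minutes.
3. **Fix before pelleting.** Treat 20 OD units for 10 minutes at culture temperature with 1% formaldehyde and 100 mM potassium phosphate, pH 7.5. Quench with 0.27 M glycine, wash cold and freeze.
4. Bead-beat in 1 mL lysis buffer (50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate, protease inhibitors). Sonicate, spin five minutes at 2,500 × g and reserve 2% of the supernatant.
5. Bind the rest to 25 µL anti-FLAG agarose overnight at 4 °C.
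6. Wash twice each in lysis buffer, lysis buffer plus 360 mM NaCl, and 250 mM LiCl ChIP buffer, then once in TE.
7. Elute in TE with 1% SDS at 65 °C for 10 minutes. Incubate eluates and inputs with proteinase K and 250 mM NaCl for one hour at 42 °C, then 30 minutes at 65 °C. Purify.
8. Run qPCR and estimate percent input as 2 × 2^(Ct_input − Ct_IP). Avoid normalizing to housekeeping genes, which heat can repress.

A positive gene must exceed its unshifted value, the intergenic region and the heated empty-vector sample, which captures background from heavy transcription.

Occupancy is indirect, and overexpressed enzyme can remove hybrids. We will therefore test whether an associated phenotype strengthens in the THO mutant and weakens with RNase H1 overexpression. Evidence for the advantage over DRIP is narrow, so we will run DRIP alongside.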